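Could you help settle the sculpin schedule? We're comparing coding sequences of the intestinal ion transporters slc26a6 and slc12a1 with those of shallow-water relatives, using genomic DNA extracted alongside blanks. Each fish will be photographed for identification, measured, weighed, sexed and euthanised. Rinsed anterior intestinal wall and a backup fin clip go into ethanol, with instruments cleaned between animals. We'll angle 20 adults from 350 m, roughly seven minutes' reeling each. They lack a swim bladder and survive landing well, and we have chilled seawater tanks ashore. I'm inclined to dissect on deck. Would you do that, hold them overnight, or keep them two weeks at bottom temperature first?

Seven minutes on a line, a pressure drop of about 35 atmospheres and warmer surface water could all change a sculpin's physiology, including how strongly its intestine expresses ion transporters. A fish sampled on deck might therefore differ considerably from one held for two weeks in RNA abundance or transport activity. You are reading coding sequences from genomic DNA, though, and those will be the same at capture, the next morning and a fortnight later. There is nothing in your measurement for a recovery period to restore.

The same reasoning covers the choice of tissue. Anterior and posterior intestine differ in function, and may use different splice forms, but they carry the same genes. So does the fin, which makes your clip a true substitute if an intestinal extraction disappoints. Related gene copies, particularly of slc26a6, have to be distinguished in any comparison across fishes, but that belongs to ordinary sequence analysis and no holding schedule would affect it.

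Could a freshly caught fish bring prey DNA into the sample? Its gut may well contain food, and holding would help empty it. However, you are taking rinsed wall, in which host DNA should overwhelmingly dominate, and you have the fin to resolve an odd sequence. Cleaning instruments addresses transfer between animals, the blanks would reveal extraction contamination, and the photographs tie each sequence to an identifiable specimen if the catch includes more than one species.

That leaves tissue quality and practicality. Intestine degrades quickly after death, but prompt transfer into ethanol deals with that, and fish arriving one at a time suit processing as you go. Their good survival and your chilled tanks make holding possible without making it useful. It would add transport, husbandry, further stress and some chance of losing animals, in return for identical sequences.

Dissect on deck, just as you were inclined to, with the protocol you have described.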